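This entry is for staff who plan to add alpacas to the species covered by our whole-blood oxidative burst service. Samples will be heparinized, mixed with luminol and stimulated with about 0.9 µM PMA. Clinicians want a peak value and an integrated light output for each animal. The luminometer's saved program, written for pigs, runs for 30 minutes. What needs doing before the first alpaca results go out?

A recording that stops before the peak underestimates both peak and total. Horse blood at this dose takes around 50–60 minutes to peak, so a late peak is a risk, though not a certainty, in alpacas.

1. Record the first few samples for 90–120 minutes, or until they clearly fall, because pig timing may not transfer.
2. Read every 5 minutes alongside buffer controls, so that the response stands out from background.
3. Save a program that covers the slowest decline, since missing readings require fresh blood. Keep 30 minutes only if every curve peaks and falls within it.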